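A rule that picks out one kind of cell under familiar conditions may admit other kinds when conditions change.

In yeast meiosis, release of the protein Cdc14 ordinarily identifies cells beginning to separate their chromosomes. Without the checkpoint protein Mad2, release often comes earlier, for unknown reasons, so cells are scored as having reached a stage that still lies ahead.

In immunology, fluorescent bacterial sugars identify B cells whose antibodies recognise them. Group B Streptococcus sugars stain additional B cells, probably through receptors for sialic acid, and inflate the count even when two colours are required.

The mechanisms differ, but both errors concern who belongs in the group, and both survive repetition.

**Worked case**

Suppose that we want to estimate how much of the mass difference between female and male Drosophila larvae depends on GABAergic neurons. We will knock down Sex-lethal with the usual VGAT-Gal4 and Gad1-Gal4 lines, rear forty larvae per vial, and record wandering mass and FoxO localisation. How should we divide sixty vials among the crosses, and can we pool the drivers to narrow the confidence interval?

Pooling assumes that two labels select one population. If either admits outsiders, more replicates merely sharpen a misattributed effect. Driver expression stands where Cdc14 release or sugar binding stood, and any growth effect from GABA-negative cells would enter the GABAergic estimate. Unlike extra B cells, these cannot be removed during analysis, because each larva yields only one weight.

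Keep the drivers separate. Their larval patterns differ, each only partly matches GABA staining, and VGAT-Gal4 alone includes the insulin-producing cells (IPCs), where Sex-lethal affects growth. Equal effects could have different origins. Spread the vials across both drivers, Ilp2-Gal4, and VGAT-Gal4 with IPCs subtracted by Ilp2-LexA and LexAop-Gal80, each with matched controls. Retain the IPC crosses even if FoxO looks normal. Reserve larvae for Sex-lethal staining too, because protection can be incomplete in about a fifth, mimicking a second site of action.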